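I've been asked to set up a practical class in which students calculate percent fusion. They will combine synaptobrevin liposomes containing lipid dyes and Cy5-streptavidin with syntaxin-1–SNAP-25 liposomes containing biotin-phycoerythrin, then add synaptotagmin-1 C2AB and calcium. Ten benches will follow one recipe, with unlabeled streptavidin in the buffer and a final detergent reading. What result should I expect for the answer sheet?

Ten benches sound like ten independent tests, but all will inherit one decision about how the reaction is observed. Agreement under a shared decision tends to inspire more confidence than it has earned. I'm reminded of tests for weak gene flow, where several small sets of species can concur and the verdict still flips once more species are included.

For my class, the shared decision is where the probes go. I expect the benches to agree, and probably to get strong lipid and content signals. That direction is a known fact about C2AB reactions, in which both signals can be much weaker with the probes reversed. The explanation is unproven, and neither version is necessarily right. Students would leave believing that they had measured percent fusion.

I'll therefore prepare four batches, so that every bench also runs syntaxin-1–SNAP-25 liposomes with the dyes and Cy5-streptavidin against synaptobrevin liposomes with biotin-phycoerythrin. I'll load content probes at 4 µM, match size, lipid concentration and protein incorporation, and check preparation variability beforehand. The answer sheet will ask for both amplitudes. If they differ beyond that variability, the correct answer is that neither, nor their average, gives the extent of fusion.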